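A chamber at 38.5°C gives ordinary C57BL/6J mice a controlled fever, but pushes the C58/J strain past the target. Extra heat from hyperactivity is a possible, untested explanation. Each strain needs its own setting.

My other reading concerns egg allergen in baked food. An antibody assay can find a smaller proportion of traces than of large amounts, and nobody knows why. A concentrated reference therefore makes trace recovery seem better than it is. Both benchmarks fail outside their home group.

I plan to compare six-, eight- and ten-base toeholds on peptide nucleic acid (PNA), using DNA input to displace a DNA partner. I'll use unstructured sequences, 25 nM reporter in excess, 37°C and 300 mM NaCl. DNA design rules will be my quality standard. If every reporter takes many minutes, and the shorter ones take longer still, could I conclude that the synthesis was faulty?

I'd be judging one group by another's normal range, which turns ordinary differences into apparent defects. DNA is my familiar strain and my concentrated reference. It predicts three equally fast reactions, so I might reject three sound reagents.

That result would actually be normal for PNA here. Its rates keep increasing through ten bases, past DNA's plateau near six, and only approach 10⁵ M⁻¹s⁻¹ instead of 10⁶. Synthesis quality is a question for mass spectrometry. I'll use the ten-base version for further work, expect 90% signal in about 15 to 51 minutes at 25 nM, and record for two hours.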